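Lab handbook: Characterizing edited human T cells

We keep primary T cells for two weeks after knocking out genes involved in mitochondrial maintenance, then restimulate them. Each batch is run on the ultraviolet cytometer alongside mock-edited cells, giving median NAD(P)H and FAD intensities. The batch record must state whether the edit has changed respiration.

1. Run rested cells of each genotype too. Chronic defects can hold stimulated NAD(P)H near resting levels, raising FAD/(NAD(P)H+FAD), whereas acute blockade lowers it.
2. Preincubate for 45–60 minutes with and without glucose, because fuel affects the comparison.
3. Read both signals before and after oligomycin (titrated around 10 µM), waiting for a plateau. A high starting ratio with little NAD(P)H rise suggests poor respiration, because respiring cells accumulate NADH.
4. Verify against oxygen uptake. The reversal comes from mouse B cells, reports conflict, and T cells may shift either way.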